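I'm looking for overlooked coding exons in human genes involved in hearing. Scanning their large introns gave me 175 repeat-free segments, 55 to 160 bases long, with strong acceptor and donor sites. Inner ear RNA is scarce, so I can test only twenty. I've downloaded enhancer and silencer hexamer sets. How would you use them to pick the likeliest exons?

Compare each segment with the intron around it. Most false exons match their surroundings while real ones differ, particularly in silencers, and internal counts alone miss that.

Drop three bases from both ends of the segment. Collect 100 bases of intron on either side, leaving out the 20 preceding it and the six following it. For each hexamer set, measure fractional coverage in the segment and in the combined flanks. Subtract flank coverage from segment coverage and divide by whichever is larger, scoring zero if both are zero. Test first those most positive for enhancers and most negative for silencers.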